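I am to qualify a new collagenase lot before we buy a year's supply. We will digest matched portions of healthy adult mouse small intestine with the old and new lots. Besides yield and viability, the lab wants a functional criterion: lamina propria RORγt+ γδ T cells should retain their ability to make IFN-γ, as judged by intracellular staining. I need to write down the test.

A routine PMA/ionomycin test would leave these cells almost IFN-γ-negative with either lot, so I could never detect damage. Priming with IL-12 would help only partly, because it is poor at drawing out the cells that also make IL-17A. IL-23 should give me more signal to compare.

I will culture each digest in complete medium at 37°C with 40 ng/mL mouse IL-23 for 3 hours. Only then will I add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL), all final. After 3.5 further hours, I will wash in cold PBS and stain for viability, surface markers, and intracellular RORγt, IL-17A and IFN-γ.

Each lot's score is the IFN-γ+ percentage of live RORγt+ γδ cells minus its monensin-only background, with double and single producers listed. I will include an unprimed stimulation and, since the cytokine ranking is only lightly supported, a well primed with 20 ng/mL IL-12. If both lots give nothing, I will check IL-23 activity and Tbet before faulting either enzyme.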